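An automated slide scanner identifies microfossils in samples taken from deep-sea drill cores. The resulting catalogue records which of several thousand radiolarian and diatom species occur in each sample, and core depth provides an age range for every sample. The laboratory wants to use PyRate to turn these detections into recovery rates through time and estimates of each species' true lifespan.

Begin with a species that originates at age s and disappears at age e. If detections arise at rate q, their expected number is q(s − e), and the unseen interval at either end is of order 1/q. Rates and endpoints therefore depend on each other, whoever or whatever identifies the fossils.

Thousands of species mean thousands of endpoints, which calls for Gibbs sampling. Adding Gamma heterogeneity (-mG) changes the expectation to gq(s − e), where g is a lineage's relative preservability. Sparse detections can now reflect a short life, low overall recovery or low g. A chain may explore this more complex model poorly, which is the likely, though unproven, reason that steady-looking replicates can disagree greatly about q. One run thus cannot demonstrate convergence.

Omitting -mG fixes g at 1, and Gibbs estimates then closely match Metropolis-Hastings, at the price of ignoring differences among species. Hence, run ten age-randomised replicates without -mG and compare q in each bin before pooling. Since experience comes from genus-level compilations, check both samplers on a subset of the core data.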